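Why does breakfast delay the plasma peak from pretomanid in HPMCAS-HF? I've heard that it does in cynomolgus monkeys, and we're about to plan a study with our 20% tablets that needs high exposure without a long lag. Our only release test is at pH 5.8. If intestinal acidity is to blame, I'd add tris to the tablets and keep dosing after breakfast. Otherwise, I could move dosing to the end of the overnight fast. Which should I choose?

The cause isn't known. What is clear is that these tablets supersaturate fed medium at pH 5.8 but give only about crystalline solubility at pH 5.0–5.5, and fed monkeys reportedly have an intestinal pH of 5–6. That makes acidity a candidate. Food might instead retain the tablet in the stomach, where it could gel or crystallize.

Choose fasted dosing, where the dispersion outperforms crystalline drug. After a meal, expect a peak many hours later and roughly 30% less exposure, varying widely by animal. Tris extends enhanced release down to pH 5.5, but those tablets gel and release slowly, with no demonstrated benefit in fed animals.

If you later need breakfast dosing, compare your tablets with crystalline drug in FeSSIF V2 at pH 5.0, 5.5, 5.8 and 6.0. Use 30 mg in 150 mL at 37 °C, with paddles at 75 rpm so that gelling isn't masked. Follow any drop with fed/fasted dosing of matched tablets, including samples between 8 and 24 hours. For this study, leave out the tris and dose before breakfast.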